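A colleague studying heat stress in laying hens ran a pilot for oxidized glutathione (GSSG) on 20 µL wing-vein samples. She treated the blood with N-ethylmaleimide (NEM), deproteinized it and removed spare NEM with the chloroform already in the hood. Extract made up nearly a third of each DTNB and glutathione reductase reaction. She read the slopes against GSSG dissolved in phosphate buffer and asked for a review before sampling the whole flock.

Washing with a chlorinated solvent and calibrating in buffer is routine, but it will make these birds' GSSG look too low. The wash itself slows the reductase, probably through solvent left dissolved in the water. Expect chloroform to cost more than half the rate. Dichloromethane would still cost about half, and ethyl acetate most of it. Her standards escaped this loss. Extracting them too would remove the bias, although the samples would stay just as close to the blank.

My main request is that she switch to 1-octanol. Very little enters the aqueous phase, roughly 95% of the rate survives, and nothing needs evaporating.

She should lyse fresh blood at once in nine volumes of hypotonic buffer containing 2–2.5 mM NEM. After two minutes, she should bring trichloroacetic acid to 1.5–2% and spin. Long NEM exposure slowly modifies GSSG.

Next, 150 µL of supernatant gets three washes, each with 750 µL of fresh octanol, two minutes of shaking and 30 seconds at 10,000 × g. The octanol she discards will be on top, whereas her chloroform sank. Under 1% of the NEM should remain.

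The washed extract goes into 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base, and a mock extract serves to confirm the pH. She then adds 0.15 mM each of DTNB and NADPH, starts with 0.2 U/mL reductase (all final concentrations) and follows A412 for two minutes. All solutions must share one temperature. She subtracts the blank slope, divides by the calibration slope of standards given the same treatment, and corrects for dilution or normalizes to hemoglobin.

The method's performance in human blood may not carry over to hens, so she should check replicate precision and spike recovery first. Comparing a processed standard with one in plain buffer will reveal any remaining inhibition.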